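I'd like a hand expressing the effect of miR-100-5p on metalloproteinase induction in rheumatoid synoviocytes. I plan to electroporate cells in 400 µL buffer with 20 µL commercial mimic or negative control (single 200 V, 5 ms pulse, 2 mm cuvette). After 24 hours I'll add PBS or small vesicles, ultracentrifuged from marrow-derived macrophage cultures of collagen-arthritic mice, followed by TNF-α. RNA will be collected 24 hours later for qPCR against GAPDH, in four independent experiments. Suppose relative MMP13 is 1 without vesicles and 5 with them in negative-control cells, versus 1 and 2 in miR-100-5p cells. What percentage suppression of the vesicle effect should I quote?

The vesicle effect is the increase above the matching PBS condition. It is 5 − 1 = 4 units in negative-control cells and 2 − 1 = 1 unit with miR-100-5p, so three of the four added units disappear.

If that conclusion proved wrong, one candidate would be electroporation stress or sensing of synthetic RNA blunting the response. However, both groups receive the same pulse and an RNA duplex, followed by a day of recovery, and control cells still respond fivefold. Stress would have to affect the mimic group much more strongly while leaving its baseline unchanged, which is unlikely with matched RNA concentrations.

Normalisation is another step that could mislead unnoticed. GAPDH would have to rise 2.5-fold specifically with mimic plus vesicles to explain the whole difference. That is unlikely and would appear as a shift of about 1.3 cycles at equal RNA input. Setting each PBS group separately to 1 could also conceal a baseline change, so all four values should share the negative-control PBS calibrator.

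On the values given, the figure to quote is 75% suppression of the vesicle-induced increase in MMP13 mRNA in TNF-α-treated synoviocytes, calculated as 100 × [1 − (2 − 1)/(5 − 1)]. The fall from 5 to 2 is 60%, but that describes total expression in vesicle-treated cells, including the baseline present with TNF-α alone.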